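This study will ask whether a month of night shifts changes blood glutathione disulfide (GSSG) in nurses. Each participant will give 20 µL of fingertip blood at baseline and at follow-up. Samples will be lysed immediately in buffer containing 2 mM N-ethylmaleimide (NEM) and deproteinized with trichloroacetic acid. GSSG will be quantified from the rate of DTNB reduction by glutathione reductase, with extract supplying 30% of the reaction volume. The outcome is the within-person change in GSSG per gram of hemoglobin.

Excess NEM will be removed by three extractions with five volumes of 1-octanol. Each will consist of two minutes of shaking, a 30-second spin at 10,000 × g, and disposal of the upper layer. Residual NEM should be 2 mM × 0.2³, or about 16 µM. Extracts will be neutralized without evaporation.

Octanol is specified because the extraction solvent can itself depress the enzyme rate. The customary dichloromethane would sacrifice about half, and chloroform or ethyl acetate more, whereas octanol should sacrifice only about 5%. Matched calibration would remove the resulting bias but could not recover the sensitivity needed for small changes.

Because those expectations rest on limited evidence, we will first compare a fully processed standard with GSSG in buffer. A marked shortfall will prompt tests of acid, acid plus octanol, and both with NEM.

Concentration will be calculated as (sample slope − blank slope) / calibration slope, using identically processed standards at the same temperature. Values will be corrected for dilution and normalized to hemoglobin, and the mean paired change will be reported with its confidence interval.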